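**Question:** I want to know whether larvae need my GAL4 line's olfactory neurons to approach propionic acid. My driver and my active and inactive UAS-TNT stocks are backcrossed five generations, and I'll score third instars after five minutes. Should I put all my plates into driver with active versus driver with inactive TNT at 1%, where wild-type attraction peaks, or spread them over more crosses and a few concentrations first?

**Best answer:** Your two groups would inherit their transgenes from different stocks, so they differ in whatever each stock does unprompted. Whenever a tool arrives in its own strain, a comparison adds that strain's peculiarities to the intended effect, and no amount of replication separates them.

Here the peculiarity points the same way as your hypothesis. The active TNT strain can apparently weaken attraction to 1% propionic acid with no driver at all, so dispensable neurons could look necessary. Leaky expression or the insertion site may be responsible, though neither is proven. Inactive TNT can't mimic a leak of active protein, and backcrossing keeps the insertion. Nor does a peak response in wild type guarantee one in this strain.

So take your second option, because inactive TNT alone is not a sufficient control. Cross each TNT line to the background strain, and pilot those larvae, along with driver plus inactive TNT, at several concentrations. Include 5% as a candidate. Fix the lowest dose at which all three are strongly and similarly attracted before looking at any silenced larvae. Then run all four genotypes together, with about 20 plates of 50 larvae each, and claim a requirement at that dose only if the silenced group falls significantly below both driver with inactive TNT and active TNT alone.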